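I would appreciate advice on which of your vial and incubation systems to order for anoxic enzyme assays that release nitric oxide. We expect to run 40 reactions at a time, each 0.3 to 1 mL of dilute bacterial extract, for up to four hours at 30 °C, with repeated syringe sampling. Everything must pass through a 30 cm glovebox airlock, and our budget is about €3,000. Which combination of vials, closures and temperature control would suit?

I would order 20 mL glass crimp vials, butyl stoppers and dry block heating. The generous headspace limits inhibition by dissolved NO, and dry blocks keep water vapour out of the glovebox. These are rough budget allowances, to be confirmed by quotation:

- Allow €250 for 200 vials, including some 10 mL ones for 0.3 mL reactions or weak NO signals.
- Allow €600 for matching thick butyl stoppers, aluminium seals, a crimper and a decapper. Butyl withstands repeated sampling, whereas silicone admits oxygen.
- Allow €1,700 for two compact heaters with blocks totalling at least 40 positions. Confirm capacity and clearance through the airlock door and tray before ordering.
- Allow €350 for two gastight syringes and fine side-port needles.

If you only need the glovebox for setup, crimp inside and incubate in a circulating water bath outside. This is cheaper and accommodates extra controls easily.

Start without shaking, since NO should diffuse out of slow, shallow reactions unaided. Shaking can also lower nitrite reduction in anammox extracts, though other extracts may differ. For rapid headspace kinetics, or if NO inhibition appears, compare still and gently stirred vials, each with extract-free blanks, and test whether 0.5 mg/mL BSA protects activity. Buy a multiposition stirrer only if mixing helps.

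Leave the stoppers in the glovebox for several days to release oxygen. Before buying in bulk, check recovery of an NO standard over four hours with your planned number of punctures.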